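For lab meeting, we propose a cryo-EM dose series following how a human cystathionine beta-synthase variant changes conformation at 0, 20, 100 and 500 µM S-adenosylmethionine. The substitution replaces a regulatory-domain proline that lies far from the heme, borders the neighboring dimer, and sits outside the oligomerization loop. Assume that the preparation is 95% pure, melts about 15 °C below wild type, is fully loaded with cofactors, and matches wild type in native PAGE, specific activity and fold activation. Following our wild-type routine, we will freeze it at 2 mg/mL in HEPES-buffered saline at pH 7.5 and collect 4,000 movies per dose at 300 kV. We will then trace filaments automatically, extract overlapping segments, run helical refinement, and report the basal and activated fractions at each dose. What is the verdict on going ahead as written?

We have good reasons to trust this protein. Its purity and cofactor loading argue against a damaged preparation, and normal fold activation shows that it responds to S-adenosylmethionine. The lower melting temperature need not mean unfolding in the cold, given its normal activity. Ligand depletion will affect the low dose, since 2 g/L divided by about 61,000 g/mol is 33 µM subunits, but the series remains meaningful as total added ligand.

Our whole analysis, however, requires the variant to form filaments like wild type. Have we shown that? The oligomerization loop is intact, but the proline borders the neighboring dimer, where a change could alter packing. The melting shift would fit a loosened regulatory domain or interface, though it doesn't prove one.

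Activity cannot settle this, because CBS dimers that do not polymerize can still be active and respond to the ligand. Native PAGE is more reassuring, but it reports migration under gel conditions. Similar bands or smears need not distinguish long, regular filaments from short or irregular assemblies in our freezing buffer.

If filaments were absent, we would at least notice. The worse outcome would be a minority forming good filaments, which automatic tracing would select while ignoring everything else. We could then obtain convincing maps and tidy fractions for an unrepresentative subset. If the ligand also changes assembly, that subset would shift with dose and distort the very curve we want.

Our verdict should be to hold the full collection for one short screening session. We would freeze variant and wild type side by side at 2 mg/mL, at 0 and 500 µM, and take a few hundred movies each, using general particle picking and 2D classification to compare filaments with smaller species. Comparable assembly would release the plan as written, while a substantial difference would call for single-particle analysis that includes those species. We expect some filaments, but have only modest confidence that they represent most of the variant protein at both doses.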